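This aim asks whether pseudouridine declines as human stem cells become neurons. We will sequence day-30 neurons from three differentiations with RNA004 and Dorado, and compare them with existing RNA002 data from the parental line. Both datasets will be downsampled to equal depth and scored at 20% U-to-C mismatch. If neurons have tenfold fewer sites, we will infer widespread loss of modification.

The comparison counts errors made by two generations of an instrument. Wherever the later generation is more accurate, its count falls even if the samples are identical.

Your neurons get the later generation, RNA004, on which real pseudouridines often produce almost no U-to-C miscalls. Chemistry alone could explain a tenfold drop, so no biological loss could be inferred. Findings elsewhere are mixed, so check the effect with modified and unmodified oligonucleotides.

Resequence the parental cells with RNA004, as the following scoring cannot be applied to RNA002. Neither require mismatch nor treat C calls as modified. At non-variant sites with 20 or more classified, reference-matching reads in both cell types, compare Dorado occupancy after subtracting each 9-mer's false-positive rate in identically processed, unmodified RNA. Retain sites reaching 20% in either, and claim high confidence only where independent mapping in that cell type agrees.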